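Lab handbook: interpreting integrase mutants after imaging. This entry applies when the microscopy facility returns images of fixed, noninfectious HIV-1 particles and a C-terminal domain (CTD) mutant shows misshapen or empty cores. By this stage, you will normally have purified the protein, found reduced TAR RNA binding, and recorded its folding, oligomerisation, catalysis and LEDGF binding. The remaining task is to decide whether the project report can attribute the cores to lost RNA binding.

Measure INI1/SMARCB1 binding before deciding. Its Rpt1 domain needs the same CTD residues as TAR, and your existing controls miss this overlap. LEDGF, for example, binds elsewhere.

1. Prepare His-SUMO-INI1 183–304. Avoid the 183–265 fragment, which contains Rpt1 but binds poorly.

2. Titrate wild-type GST-CTD against this protein and biotinylated TAR in Alpha assays. Pick subsaturating concentrations, since saturation can conceal a defect.

3. Test mutants against both partners in parallel at about 100 mM NaCl. At 500 mM, RNA binding weakens while INI1 binding persists, which distorts the comparison.

4. Calculate (mutant − background)/(wild type − background) for each partner. Include W235F to show what keeping both interactions looks like, and W235E to show the loss of both.

5. Compete each partner against the other on wild-type CTD to check the overlap. Four-parameter fits should give similar IC50 values, and an unrelated stem-loop should compete little. These values depend on the assay and are not affinities.

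6. Confirm by pull-down or co-immunoprecipitation with full-length integrase, because a domain may behave differently alone. INI1 loss has cellular support for R269A/K273A, but only isolated-domain support for K264A/K266A.

7. Later, immunoblot equal amounts of particles for INI1 to check incorporation. Expect it to be lost with W235E and R228A.

8. Apply the deciding rule. A mutant is RNA-selective only if RNA binding drops while INI1 binding remains near wild type, judged against replicate scatter and W235F. Expect both double mutants to fail, with similar losses for each partner.

Images of a mutant that loses both show only that the shared surface matters. Naming RNA requires independent evidence or a separating mutant, and the substitutions tested so far do not provide one. Depleting INI1 is no shortcut, since it impairs particle production. Other partners also remain possible, as W235E weakens SAP18 binding too. Test mutations outside this surface individually.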